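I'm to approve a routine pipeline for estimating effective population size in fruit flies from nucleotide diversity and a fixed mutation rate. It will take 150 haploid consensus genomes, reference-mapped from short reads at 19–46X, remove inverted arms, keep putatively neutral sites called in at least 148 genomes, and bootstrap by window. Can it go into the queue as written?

I pause at the 148, because it lets the survivors of a quality screen represent everything. That works only if passing is unrelated to what I'm measuring. Urine cleanup shows the danger: a sorbent can return most compounds intact yet lose certain acidic ones, possibly by binding them too strongly.

My vulnerable compounds are the polymorphic sites, which fail calling more often than invariant ones. Allowing just two failures would enrich for reference-like sequence, lowering diversity and hence population size. It could also flatten the depth trend enough to persuade me that shallow genomes were harmless.

So it needs changing first. I'll put the threshold on genomes and let sites have missing calls. Each pair gets its own denominator, consisting of all eligible sites called in both. I'll plot distance to the reference and to an evenly related panel against depth, see where it stops climbing steeply, perhaps around 25X, and estimate diversity above that. Shallower genomes will serve only for relative estimates against others of similar depth.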